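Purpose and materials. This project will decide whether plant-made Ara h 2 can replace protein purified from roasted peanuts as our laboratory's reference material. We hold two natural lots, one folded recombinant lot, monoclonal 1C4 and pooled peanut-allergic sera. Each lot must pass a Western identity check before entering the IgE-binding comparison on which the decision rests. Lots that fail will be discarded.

Identity criterion. Eligibility will be judged on reduced samples. Without reduction, 1C4 may give no signal from authentic roasted-peanut protein while still detecting the recombinant. Omitting DTT to preserve the fold could therefore eliminate the very benchmarks that the replacement must match, with no warning from the recombinant lane.

Procedure. Each lot will be heated in SDS buffer at 95 °C for 10 minutes, once with 75 mM DTT and once without. Separated sets of 2 µg lanes will be examined by Coomassie, 1C4 and pooled IgE.

Decision rules. A natural lot passes if its reduced lane shows 1C4 bands at roughly 16–18 kDa. An empty unreduced lane will not count as evidence of absence or misfolding, particularly where stain and IgE reveal the protein. The paired lanes will verify this behavior locally, since support for it is narrow.

Subsequent comparison. Inputs to the IgE-binding assay will be matched by an independent protein measurement. Monoclonal band intensity will be used neither to normalize lots nor to argue that the recombinant is superior.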